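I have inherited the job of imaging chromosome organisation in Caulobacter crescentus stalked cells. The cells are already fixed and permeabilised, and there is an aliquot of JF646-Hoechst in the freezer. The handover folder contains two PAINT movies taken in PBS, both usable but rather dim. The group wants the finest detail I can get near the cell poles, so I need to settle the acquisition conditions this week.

My instinct is to keep PBS, since the probe blinks by arriving and leaving, and a thiol might switch it off mid-visit. But that reasoning ignores brightness. This probe family emits more photons per frame in Tris with cysteamine (MEA), and visits last about as long. More photons mean tighter positions.

So I'll prepare 100 mM Tris, 100 mM MEA and 10 mM NaCl just before imaging, correcting the pH to 8.0 afterwards, with no scavenger. I'll begin at 400 pM probe and approach 800 pM only while spots stay isolated. Each HILO movie will have 10,000–15,000 frames of 20–30 ms at 1–5 kW/cm².

The advantage is known from fixed E. coli, and it is smaller for JF646 than for JF503, so I shouldn't promise a number for Caulobacter. I'll run both buffers on one set of cells without touching the settings, rinsing three times in between. If unmerged photon counts and nearest-neighbour precision improve, events don't shorten and the localisation rate stays level, I'll adopt the recipe and merge consecutive localisations for the figures.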